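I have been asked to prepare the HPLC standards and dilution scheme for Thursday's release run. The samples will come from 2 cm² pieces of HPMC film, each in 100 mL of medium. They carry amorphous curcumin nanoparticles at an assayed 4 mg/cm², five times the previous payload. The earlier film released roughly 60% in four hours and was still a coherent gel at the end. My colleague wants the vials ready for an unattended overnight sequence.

I need a plausible released fraction first. Concentration is payload × area × fraction ÷ volume, so complete release would give 80 µg/mL. Square-root scaling suggests about 21 µg/mL, and unchanged released mass gives about 10.

I can't treat 10 as the floor, though. In a lingering gel, extra amorphous drug can reduce the mass that escapes, probably by building supersaturation and precipitating inside. I should plan for a few percent. At 3%, I would have 2.4 µg/mL at four hours and less earlier, so a routine tenfold dilution could make samples unquantifiable.

I'll extend the standards to about 0.1 µg/mL if the instrument allows and inject the first samples with minimal dilution before leaving. I'll keep the high standards too, because the evidence for this effect is limited, and request a low-load control.

If released mass does fall and the medium can dissolve the whole dose, I'll suggest recasting in faster-disintegrating hydroxypropyl starch. Swapping plasticizer or borrowing additives that help at low loading would probably waste another run.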